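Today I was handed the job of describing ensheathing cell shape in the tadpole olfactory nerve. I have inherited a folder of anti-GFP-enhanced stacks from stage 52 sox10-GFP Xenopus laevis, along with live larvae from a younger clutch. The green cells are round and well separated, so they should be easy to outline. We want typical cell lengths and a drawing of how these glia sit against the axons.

Before tracing, I need to ask whether these cells wrap anything. Even enhanced, this reporter picks out only a few round, largely superficial cells whose identity is unknown. I will file them as "sox10-GFP-positive cells." The fusiform wrapping population, some 300 cells throughout the nerve, needs vimentin staining.

I'll electroporate fluorescent dextran into the nose, wait about three days, and fix for one hour. Horizontal 300 µm slices will go into anti-vimentin at 1:250 for two nights at 4°C, followed by secondary antibody and a nuclear stain. Reslicing full-depth stacks at the front, middle, and back should show whether the processes enclose axons. Since other groups' results are mixed, I'll compare GFP and vimentin in a pilot first.

Vimentin shows only the cytoskeleton, so lengths must come from single cells electroporated with dextran in separate larvae. I expect deep bipolar cells, perhaps 70 µm long. Any superficial sheet-like cells get their own category, because their identity is unconfirmed. The drawing will show the bipolar cells as putative ensheathing glia.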